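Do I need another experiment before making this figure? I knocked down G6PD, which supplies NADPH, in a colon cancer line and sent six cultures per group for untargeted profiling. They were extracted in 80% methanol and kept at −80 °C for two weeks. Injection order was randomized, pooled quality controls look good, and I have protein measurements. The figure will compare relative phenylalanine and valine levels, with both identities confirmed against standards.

Your existing data will do. Fresh cultures and a specially preserved, targeted measurement would be needed if you were claiming a change in the NADP pool. NADP+ and NADPH can degrade and interconvert during routine handling, unevenly between groups, so even their direction of change can mislead. Your figure concerns phenylalanine and valine, which are stable through methanol extraction and freezing, whichever enzyme you knocked down. Divide each peak area by protein, compare the groups on a log scale, and plot the replicates with fold changes and confidence intervals.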